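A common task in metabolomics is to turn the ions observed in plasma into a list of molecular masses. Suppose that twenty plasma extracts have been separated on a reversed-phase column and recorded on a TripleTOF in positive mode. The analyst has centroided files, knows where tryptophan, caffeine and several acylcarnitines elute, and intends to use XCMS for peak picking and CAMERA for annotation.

Detecting a compound takes one ion, whereas inferring its neutral mass in CAMERA takes at least two in the same group. A peak table can therefore contain nearly every expected [M+H]+ and still be unfit for annotation. The setting most likely to cause this here is centWave's `prefilter = c(3, 100)`, which drops any trace lacking three scans of intensity 100 or more. Most adducts and fragments may fail that test, leaving perhaps half the compounds without a partner. No reduction in `snthresh` restores traces already discarded.

Begin by cataloguing the companions of known compounds from raw spectra, across the full range of retention and intensity. Pick peaks with `prefilter = c(0, 0)`, `noise = 0` and `snthresh = 6`, accepting a larger, slower analysis. Then select the strictest thresholds that preserve the catalogue. Group with `groupFWHM`, and apply `groupCorr` only at a cutoff that keeps known pairs together, as related ions need not have identical profiles. Finally, count the correct neutral masses.

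The supporting evidence comes from one laboratory. Systems reporting larger intensities may tolerate the default, which a run with each setting will reveal.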